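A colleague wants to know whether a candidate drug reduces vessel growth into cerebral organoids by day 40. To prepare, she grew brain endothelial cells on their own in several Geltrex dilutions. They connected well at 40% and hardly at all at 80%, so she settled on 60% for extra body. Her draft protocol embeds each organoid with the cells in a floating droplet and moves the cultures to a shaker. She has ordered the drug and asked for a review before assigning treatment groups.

Change the starting gel to 80% before testing the drug. Droplets at 60% break easily during collection and shaking. An organoid that loses its gel early can lose endothelial cells with it, so differences in ingrowth could reflect breakage as well as treatment.

Her pilot does not disqualify 80%. The droplet is a temporary carrier. As it degrades and the organoid expands, cells reach the tissue surface, form networks there and grow inward. A gel-only assay leaves out that surface.

On day 8, she should mix 20 µL of Geltrex on ice with 5 µL of cells at 10 million per mL for each organoid. She should set the droplets for 30 minutes at 37°C and allow three static days before shaking at about 85 rpm.

The concentration evidence comes from one laboratory and one line, so she should first compare neighboring concentrations on untreated, shaken organoids, counting intact droplets and checking CD31 networks. She can then use one concentration in both arms and measure ingrowth in sections. That readout will not establish perfusion or barrier tightness.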